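A fruit fly sleeps more when certain neurons are activated, then less afterwards, as though it had slept its fill. Yet the "brain" driver selecting those neurons also labels the nerve cord. Blocking it there can remove the later drop alone, which probably comes from cord cells.

Cell sorting has a similar trap. A reporter used to collect mouse innate lymphoid cells also marks T cells, some of which evade the usual exclusion stains. Both tools gather an unadvertised population, and its properties are pinned on the advertised one.

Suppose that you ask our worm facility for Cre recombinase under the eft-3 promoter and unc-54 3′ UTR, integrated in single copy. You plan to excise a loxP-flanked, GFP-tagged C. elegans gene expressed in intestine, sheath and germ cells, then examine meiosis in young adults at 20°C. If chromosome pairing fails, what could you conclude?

Your Cre driver may be equally broad, with germ cells as its unadvertised population. Excision there would make a direct meiotic function look like somatic support.

We raise this because the same regulatory elements driving the auxin-dependent degrader TIR1 can strongly deplete germline proteins, probably through weak germline expression. Results differ between labs, and we only suspect the same for Cre. Excision is permanent, however, so even brief expression could matter.

With either eft-3p tool, the phenotype alone leaves the site of action open. Please measure germ-cell GFP at the scoring stage against tagged animals without the driver, and for Cre also test for germline excision. Compare germline-only removal with removal in intestine or sheath. Claim somatic action only if pairing fails while germ cells retain their protein.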